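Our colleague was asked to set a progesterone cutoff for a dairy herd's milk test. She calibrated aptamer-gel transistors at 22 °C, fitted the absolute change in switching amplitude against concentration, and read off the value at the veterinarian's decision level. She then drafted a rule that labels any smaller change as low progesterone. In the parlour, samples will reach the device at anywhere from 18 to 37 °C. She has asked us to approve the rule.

The rule is not ready, because it assumes that one curve holds for both cool and fresh milk. Temperature appears to alter the unbound aptamer's shape, and hence the capacitance change through which a neutral hormone is detected. The response may disappear or invert although binding continues. A silent window would label progesterone-rich milk as low, and absolute values would conceal an inversion.

She should recalibrate at gel temperatures of 18, 21, 25, 30, 35 and 37 °C, using three or more gels alongside nonspecific DNA gels with the same loading and buffer. Each run needs its own settled blank, followed by rising standards incubated for 15 minutes apiece. She should plot the signed difference, R = ΔV − ΔV₀, and fit R = Rmax·c/(KD + c) against free progesterone only where it clearly exceeds the controls.

If the response fades or crosses zero, she should sample that region more closely, then thermostat the device well away from it and set the cutoff there. Reversal is known from limited cortisol work, so these runs must establish whether it happens here.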